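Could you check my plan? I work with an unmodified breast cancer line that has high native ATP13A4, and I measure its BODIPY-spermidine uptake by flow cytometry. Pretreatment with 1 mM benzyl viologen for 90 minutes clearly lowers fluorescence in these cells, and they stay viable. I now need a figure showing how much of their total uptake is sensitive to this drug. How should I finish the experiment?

Keep benzyl viologen. It can leave uptake driven by overexpressed ATP13A4 unchanged in another cell background, which would call for a different blocker. Your cells are unmodified, however, and you have already seen them respond.

Pretreat independent cultures with vehicle or 1 mM benzyl viologen for 90 minutes. Add 1 µM probe for two hours, wash, and record mean fluorescence in live cells. Subtract unstained background, then calculate 1 − treated/vehicle. Label the result as the fraction of uptake sensitive to benzyl viologen, since the drug does not identify the transporter responsible.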